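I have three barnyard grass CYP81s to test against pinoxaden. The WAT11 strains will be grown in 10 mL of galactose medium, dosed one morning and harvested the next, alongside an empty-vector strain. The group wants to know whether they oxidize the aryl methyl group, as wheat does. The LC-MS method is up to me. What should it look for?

A full day gives the chemistry time to go past its first step. When that happens, the compound left to find is the one with no way back.

Here the first oxidation gives a primary alcohol. Yeast can reduce the aldehyde back to it, but once the acid forms, that material is effectively lost to both. Copying wheat's metabolite into my method could make three working enzymes look dead.

For this herbicide and enzyme family, the acid is the known outcome at 24 hours, though what completes the oxidation is uncertain. Starting from the de-esterified parent, [M+H]+ 317.186, I'll search the medium for 347.160 first, with 333.181 and 331.165 for the intermediates. Even a small acid peak counts if it beats the control and its fragments fit. Whole cells can hide real activity, so I'll prepare microsomes from any negative strain before reporting it inactive.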